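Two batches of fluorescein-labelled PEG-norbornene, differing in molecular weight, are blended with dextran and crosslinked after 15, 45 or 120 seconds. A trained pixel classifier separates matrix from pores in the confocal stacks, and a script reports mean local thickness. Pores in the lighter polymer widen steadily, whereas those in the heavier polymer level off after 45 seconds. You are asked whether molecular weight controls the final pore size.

Question 1. What should you examine before interpreting the plateau?

Examine pore interiors at all depths in both batches, particularly at 120 seconds. Growing pores may have captured beads of labelled PEG in only one batch. Local thickness fits spheres that must avoid these beads. A 4 µm bead centred in an 84 µm pore limits the largest sphere to (84 − 4)/2 = 40 µm.

Question 2. If beads are present, should you retrain the classifier?

No, it has already identified them correctly. Instead, find matrix components entirely enclosed by pore space in 3D, and count them as pore in a second mask. Avoid filling individual slices, where genuine struts also look detached. Rerun all conditions identically, saving the first mask for phase fractions.

Question 3. What would settle the matter?

A plateau that vanishes after filling came from the beads. Because filling has not been well validated, confirm it with hand measurements between opposite walls, including bead-free stacks to reveal any offset between methods. A surviving plateau may be real, provided the pores have not outgrown the stack depth.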